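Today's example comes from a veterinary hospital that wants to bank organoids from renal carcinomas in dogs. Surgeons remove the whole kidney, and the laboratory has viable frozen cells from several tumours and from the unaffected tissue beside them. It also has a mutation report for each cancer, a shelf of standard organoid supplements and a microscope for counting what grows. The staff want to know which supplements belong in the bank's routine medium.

You may be tempted to read the recipe off the mutation reports. Consider how that goes in adult human kidney cancer. VHL loss induces EGFR ligands, so EGF looks unnecessary, yet the organoids generally need it. Wnt and TGF-β pathway mutations are rare, so R-spondin1 and A83-01 look essential, yet the tumours generally grow without them. It is normal kidney that benefits from those two, and stray normal cells can overrun a tumour culture. For human tissue, then, we keep EGF and remove both.

We cannot assume that dogs share those requirements, but we can find theirs by the same procedure.

First, prepare a rich medium. Use Advanced DMEM/F12 with B27, N-acetylcysteine, nicotinamide, EGF, SB202190, R-spondin1, A83-01, noggin and FGF10 at conventional concentrations. Prepare a series alongside it, each member missing a single factor.

Second, plate every tumour and every unaffected sample separately across the series. Hold the input constant, at about 20,000 cells per 40 µL Matrigel dome, with 10 µM Y-27632 during dissociation and the first week.

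Third, wait two weeks and count. For each sample, divide the number of organoids without a factor by the number in rich medium.

Fourth, put the tumour and normal ratios side by side. This is the step that matters most. If the tumour ratio drops, keep the factor. If both stay near one, removing it merely saves money. If the tumour stays near one while normal tissue drops, removing it favours the cancer. With tumour cultures alone, those last two cases would look identical.

Fifth, examine the structures, because a solid organoid and a hollow cyst each count as one.

Finally, remove your chosen factors together for several passages, since single omissions can conceal redundancy. Separate cultures cannot tell you how well selection works in a mixture, so match histology, mutations and copy number to the dog's original tumour before banking a line.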